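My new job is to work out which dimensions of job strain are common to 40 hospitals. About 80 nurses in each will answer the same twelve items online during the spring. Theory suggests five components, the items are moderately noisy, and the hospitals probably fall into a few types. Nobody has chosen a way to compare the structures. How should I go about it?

What I need is a verdict on whether several noisy samples have the same underlying axes. If I describe each sample alone, each description will take in some chance variation, and its axes may come out as mixtures of the common and the particular. The descriptions will then differ more than their sources do.

Forty PCAs would thus exaggerate the differences among hospitals, and I might discard a strain dimension that applies to them all. Exactly shared components often fail the customary Tucker congruence of .95, however favourably they are rotated.

Better to impose sharing and see what I lose. I'll standardize within hospitals and fit one simultaneous component model, with common loadings plus loadings specific to each cluster of hospitals. A scree test on all-specific models will set the number of clusters. I'll keep the best of 25 random starting partitions and one taken from the all-specific model. Then I'll vary the number of specific components from zero to five and find where explained variance levels off. The components still common at that point are my answer, once I've checked the neighbouring solutions.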